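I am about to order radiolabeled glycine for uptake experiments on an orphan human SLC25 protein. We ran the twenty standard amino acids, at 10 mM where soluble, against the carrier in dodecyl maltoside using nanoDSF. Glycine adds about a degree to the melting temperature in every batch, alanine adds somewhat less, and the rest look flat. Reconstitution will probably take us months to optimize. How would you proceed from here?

Hold the order until you have melted some carriers with unrelated substrates. Even at 10 mM, glycine and alanine can give half a degree to a degree of nonspecific stabilization. That would explain your consistent batches, your similar pair of hits and your otherwise flat screen.

Run both at 10 and 50 mM on your protein and the oxoglutarate, phosphate and ADP/ATP carriers in the same buffer, detergent and lipid. Measure shifts from each protein's own baseline. Comparable increases mean you should search beyond amino acids. A much larger increase in yours justifies the uptake work.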